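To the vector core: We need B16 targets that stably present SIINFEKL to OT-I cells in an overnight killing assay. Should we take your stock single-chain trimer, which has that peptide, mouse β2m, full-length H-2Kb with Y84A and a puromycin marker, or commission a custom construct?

Before recommending a stock design, we check whether it is being carried into a molecule unlike the one it was developed in, since function may not follow. Mouse β2m with Y84A or a disulfide trap raises that question when the heavy chain is the HLA-A2/H-2Kb chimera. Such trimers can fail to stimulate a good TCR at all. There we would begin with human β2m, native Y84 and H74L, without knowing which of them is responsible for the rescue.

Your heavy chain, however, is mouse from end to end, as is your β2m. This is the conventional trimer in its established setting, and OT-I cells recognize it. Take the stock construct unchanged, select with puromycin, and run your killing assay as planned.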